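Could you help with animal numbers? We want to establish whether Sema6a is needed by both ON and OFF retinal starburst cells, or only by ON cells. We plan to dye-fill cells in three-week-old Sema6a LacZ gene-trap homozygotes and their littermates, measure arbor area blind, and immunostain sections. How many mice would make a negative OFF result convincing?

Any number I give assumes that your mutant has no function left, although its coding exons remain. Something merely suppressed can still do substantial work. Fibroblasts whose p53 is restrained by the large T protein, for instance, still induce p53's targets after severe DNA damage, probably because enough escapes restraint.

Your equivalent may be splicing around the cassette. Despite its strong ON phenotype, this trap apparently retains enough function to spare OFF cells, whose arbors lose nearly half their area in juvenile nulls. More mice would only tighten the error bars on a false selectivity.

Budget for a germline deletion instead. Cross floxed males to Sox2-Cre females, backcross to remove Cre, and intercross heterozygotes. With normal viability, 40 pups give about a 90% chance of six nulls and six wild types. Confirm protein loss by western blot. If OFF cells look unstained, recheck with a tagged allele across development, imaging whole cells, because a section through the soma can miss protein near the dendrites.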